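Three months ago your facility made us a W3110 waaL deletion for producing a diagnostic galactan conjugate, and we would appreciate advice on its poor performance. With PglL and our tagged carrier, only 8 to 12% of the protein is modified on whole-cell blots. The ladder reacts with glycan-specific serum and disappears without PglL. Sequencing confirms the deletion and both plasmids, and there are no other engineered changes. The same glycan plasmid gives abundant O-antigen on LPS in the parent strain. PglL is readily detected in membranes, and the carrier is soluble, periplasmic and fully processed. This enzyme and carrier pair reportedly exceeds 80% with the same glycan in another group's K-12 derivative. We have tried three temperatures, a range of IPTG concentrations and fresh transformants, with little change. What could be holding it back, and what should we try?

My best bet is the leftover native O-antigen genes. W3110 makes no O-antigen because wbbL is disrupted, but it retains the rest of its O16 cluster, which can strongly suppress galactan transfer by PglL even without waaL. The enzymes may compete for precursors or disturb lipid-linked intermediates, though the mechanism is uncertain. Abundant LPS O-antigen shows that your cluster works, but does not guarantee efficient transfer to protein.

- Before any more induction tuning, have us delete wbbH through wbbL and remove the marker. Keep wecA for initiation and glf for galactofuranose supply, and check that your pathway borrows none of the five deleted genes.
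- Enterobacterial common antigen draws on the same lipid carrier and the WecA-made primer that galactans commonly use. If conversion stays low, try deleting wecG, alone and with the O16 deletion. Avoid wecE or wecF deletions, which trap lipid carrier.
- Without WaaL, accumulated glycan can tie up that carrier and stress the cells. Poor growth with the glycan plasmid would suggest this, and modest uppS overexpression or later glycan induction may help.

Test old and new hosts with identical plasmids and induction. Compare conversion on unsaturated tag blots of OD-matched cultures, including periplasmic extracts because long conjugates can transfer poorly. Measure purified conjugate sugar per litre too, since lower carrier expression alone can raise the percentage. Glycan blots of proteinase K-treated cells will give a rough measure of donor supply.

Also ask the other group for their strain and full genotype, as it may already lack these genes. If their host restores conversion, adopt it or have us reproduce its edits. If it also performs poorly, compare your constructs with theirs, particularly the acceptor sequence, its linkers and the carrier plasmid's copy number.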